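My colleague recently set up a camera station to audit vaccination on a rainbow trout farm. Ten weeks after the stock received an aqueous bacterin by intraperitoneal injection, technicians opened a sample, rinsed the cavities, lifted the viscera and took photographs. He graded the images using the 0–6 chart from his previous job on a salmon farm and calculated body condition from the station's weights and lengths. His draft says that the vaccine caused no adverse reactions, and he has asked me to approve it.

These are trout given an oil-free vaccine, and the chart was designed for salmon. It is the Speilberg scale, which chiefly tracks adhesions and does not mention pigment until grades 5–6. In trout, even a simple bacterin can leave many fish with dark spots and freely separating organs. Rinsing would also have removed any fluid before the camera saw it.

For now, he can claim only that adhesions were absent or slight at week ten, adding that pigment, fluid and microscopic lesions were not separately evaluated. His priority is to reopen the images and score pigment and adhesions as two variables, coding none, single, moderate and extensive as 0 to 3. The fat underlying the injection site needs to be in view.

I would run the next audit as follows.

1. Hold back uninjected and buffer-injected fish, as the injection alone can produce spots. If an adjuvant is being evaluated, include antigen alone and an oil-adjuvanted reference.

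2. Visit early as well as late, around weeks three and ten at 15 °C, to catch transient reactions.

3. Document distension first. Make a ventral cut clear of the injection site, and enter fluid and vaccine residue separately before rinsing. Then assign all three scores.

4. Collect the injection site with adjoining fat, anterior kidney, spleen, liver and heart into fixative, including from apparently healthy fish. Order hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue for fibrin, which no visual score detects. Red fibrin within vessels points to possible thrombosis.

5. Use matching controls to establish when, where and how often fibrin, melanomacrophages, Mott cells and liver vacuolation occur anyway.

6. Test each score across groups per visit by Kruskal–Wallis followed by Dunn's test, and tabulate affected/examined throughout. Cross-check K = 100 × weight (g) / fork length (cm)³ against fluid records, since a fluid-filled fish can seem well fed.

Little evidence exists on how frequent these reactions are, so his own counts should guide him. Neither harm from small spots nor thrombosis caused by vaccination has been established.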